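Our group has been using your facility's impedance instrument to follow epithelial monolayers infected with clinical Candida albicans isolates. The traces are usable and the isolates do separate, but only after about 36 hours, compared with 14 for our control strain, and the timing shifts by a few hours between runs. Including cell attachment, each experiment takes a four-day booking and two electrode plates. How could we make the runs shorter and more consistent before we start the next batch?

A higher inoculum is the first thing I'd try, since clinical isolates often filament and damage more slowly than control strains. Use one plate to test your current dose and three and ten times that, with the control, a fast isolate and a slow one. Choose the dose that separates them earliest, as too much can erase the differences.

If you infect in serum-free DMEM, compare serum-free RPMI-1640 on that plate too. Many vaginal isolates filament poorly in DMEM and better in RPMI, so damage may start sooner. That may not hold for your isolates and cells, so look for hyphae and include uninfected wells in each medium.

The drifting timing most likely comes from variation in the inoculum or monolayer. Grow yeast for a fixed 16 hours in YPD at 30°C, then wash, count and back-plate. Keep seeding density, passage range and time to infection constant, and use prewarmed medium. Normalise to the last reading before infection and to uninfected wells, then report time to a 50% fall relative to the control strain on each plate, which should cancel much of the shift.

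The easiest booking time to save is attachment. Take the medium-only background reading, let the cells attach in your own incubator, and dock the plates two or three hours before infection for a baseline. That should save about a day. Check your existing traces too, as slope or area under the curve may separate the isolates sooner.

If neither dose nor medium helps, the lag is probably intrinsic. In that case, screen by endpoint LDH in ordinary plates and reserve impedance for isolates whose kinetics matter.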